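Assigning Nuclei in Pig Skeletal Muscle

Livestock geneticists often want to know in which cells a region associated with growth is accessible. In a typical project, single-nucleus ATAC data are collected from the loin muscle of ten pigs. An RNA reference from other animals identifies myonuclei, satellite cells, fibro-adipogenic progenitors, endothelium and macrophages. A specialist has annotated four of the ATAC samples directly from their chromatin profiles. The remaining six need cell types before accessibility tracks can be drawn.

Keep the cell-type labels out of the integration loss when building the first model. It is natural to suppose that teaching the embedding to classify RNA nuclei will help it classify ATAC nuclei. Usually it does not, and GLUE tends to lose accuracy even on shared types. The reason is unsettled, but the extra loss may favor expression differences with little counterpart in chromatin.

1. Prepare gene and peak counts without binarizing them, and link peaks to genes using the pig annotation.
2. Integrate with unsupervised GLUE or bindSC. If good paired muscle data exist, consider Bridge or GLUE's paired mode. Do not count on an advantage if those data have only about a thousand ATAC features per nucleus or fewer.
3. Give each ATAC nucleus the commonest label among the 30 RNA nuclei nearest to it.
4. If supervision is of interest, retrain with total loss = original loss + λ × RNA cross-entropy. Include λ = 0, and reuse the same seeds and labeling rule throughout.
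5. For each shared type, find the fraction of the specialist's nuclei recovered correctly, and average these fractions. This balanced accuracy stops abundant myonuclei from hiding errors in satellite cells.
6. Select λ on two annotated pigs and assess it on the other two. Accept supervision only if its advantage exceeds the variation among seeds. Sharper RNA clusters do not count as evidence.

When accuracy disappoints, examine the inputs. In the annotated samples, try removing types seen in only one assay and then matching type proportions. Both often help, but they require ATAC labels and so serve as diagnostics. Also correlate each type's expression with its ATAC gene activity over 2,000 variable genes, since poorly correlated types tend to have lower recall.

These expectations come from human and mouse tissue and mainly concern a simple added classifier. Other schemes may differ, and scDML benefits from supervision. The held-out pigs decide the matter for this project.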